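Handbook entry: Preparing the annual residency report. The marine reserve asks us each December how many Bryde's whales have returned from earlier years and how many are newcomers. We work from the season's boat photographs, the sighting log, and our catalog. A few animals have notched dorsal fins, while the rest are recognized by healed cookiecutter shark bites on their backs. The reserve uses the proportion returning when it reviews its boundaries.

1. Before counting returns, retain every frame with readable detail, whatever its angle or distance. Healed bites are hollows that can show better obliquely, so keeping only broadside shots can turn a returning whale into a false newcomer.
2. Grade body marks on focus and contrast alone, because an angle penalty would reject useful evidence.
3. Score angle and fin visibility separately, since they matter for fin outlines.
4. Compare apparent newcomers with the catalog both with and without oblique frames. The benefit is unmeasured, so note which identities change before reporting residency.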